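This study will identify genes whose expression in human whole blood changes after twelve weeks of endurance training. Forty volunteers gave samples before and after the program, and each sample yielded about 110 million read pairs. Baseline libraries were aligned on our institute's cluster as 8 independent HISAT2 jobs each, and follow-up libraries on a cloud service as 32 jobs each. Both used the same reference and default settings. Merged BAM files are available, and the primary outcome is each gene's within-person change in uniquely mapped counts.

Before counting, we will realign the follow-up libraries with 8 independent processes each, matching baseline. Identical settings are insufficient because each HISAT2 process learns splice sites from its own reads. Smaller chunks learn fewer junctions and apparently overlook alternative placements, so some ambiguous reads pass as unique. The existing follow-up files probably carry about 1% more unique reads for this reason, possibly concentrated in genes with close copies. Pairing cannot cancel a bias that coincides with time point.

To document the effect, we will align one representative library unsplit, in 8 chunks and in 32. We will report 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, anticipating a rise of a percent or two and a fall of roughly a tenth, respectively. Alignment rate moves too little to serve as a check. We will also compare mismatch rates and count relocated unique reads, matched by name and mate.

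These sizes are thinly supported, so we will investigate reversed or much larger shifts. Only consistently aligned files will enter the paired model.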